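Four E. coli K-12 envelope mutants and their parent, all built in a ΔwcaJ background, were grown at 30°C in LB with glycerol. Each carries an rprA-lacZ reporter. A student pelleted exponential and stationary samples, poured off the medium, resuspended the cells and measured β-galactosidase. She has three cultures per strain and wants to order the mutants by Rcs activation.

Start with how the signal arises. Rcs drives the rprA promoter, LacZ accumulates, and the enzyme turns ONPG yellow. Color is therefore proportional to activity per cell multiplied by cell density, assay volume and reaction time. Dividing out the last three, with a correction for scattering, gives:

Miller units = 1,000 × (A420 − 1.75 × A550) / (minutes × ml × OD600).

This number describes the culture provided that the pellet represents it. That condition can fail in colanic acid producers, because cells with anchored capsule may stay suspended and be poured away. Differences between anchoring and shedding also make colony sliminess a poor measure of their activation.

These strains, however, all lack wcaJ, which encodes the enzyme that starts colanic acid assembly. They have no such polymer to anchor or shed, however active Rcs becomes, so the ordinary harvest is sound.

Calculate Miller units using the density of the resuspended cells, and divide by the parent's mean for the same growth phase. Rank the mutants on those ratios, showing the variation among replicate cultures.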